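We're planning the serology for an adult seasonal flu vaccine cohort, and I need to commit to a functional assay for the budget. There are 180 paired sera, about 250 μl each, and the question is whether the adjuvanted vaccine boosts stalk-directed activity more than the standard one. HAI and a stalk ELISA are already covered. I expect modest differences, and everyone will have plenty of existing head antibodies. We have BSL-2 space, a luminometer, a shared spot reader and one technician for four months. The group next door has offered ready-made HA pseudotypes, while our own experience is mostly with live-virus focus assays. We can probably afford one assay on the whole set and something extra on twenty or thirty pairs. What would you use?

I'd run pseudotype neutralization on the whole set, provided your neighbors have an HA whose head your cohort hasn't encountered, ideally chimeric H6/1, or otherwise H5. It is sensitive to stalk antibodies, needs little serum and makes 360 samples manageable. Seasonal HA pseudotypes would mostly report head antibodies. Choose an unfamiliar NA too, and remember that this covers only group 1, so H3 stalk responses need their own construct.

Spend the first month piloting with a stalk mAb such as CR9114, a seasonal head mAb and a VSV-G pseudotype to catch nonspecific inhibition, including from antiretrovirals. Heat-inactivate sera at 56°C for 30 minutes and run eight threefold dilutions from 1:40 in duplicate, which takes about 10 μl. Allow roughly 90 plates plus 20% for repeats, with luciferase substrate a major cost.

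Use one pseudotype batch, keep pairs together, mix blinded vaccine arms across plates and include a reference serum on each. Compare fitted post-vaccination log ID50 values, adjusting for baseline.

For the extra, I'd test 30 randomly chosen pairs, 15 per arm, in your focus assay with a BSL-2-approved cH6/1N5 virus, keeping serum in the overlay because stalk antibodies can also limit spread. That checks agreement with live virus but won't resolve modest vaccine differences. Choose a chimeric HA ADCC reporter assay instead if Fc function matters more. If no suitable pseudotype is available, make chimeric virus microneutralization your main assay.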